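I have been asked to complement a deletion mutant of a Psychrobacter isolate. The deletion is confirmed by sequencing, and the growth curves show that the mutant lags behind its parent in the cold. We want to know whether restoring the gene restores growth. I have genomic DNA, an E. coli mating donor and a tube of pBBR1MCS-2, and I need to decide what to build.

A transconjugant colony requires both delivery and maintenance of the plasmid. Despite its broad-host-range label, pBBR1MCS-2 can fail to replicate in Psychrobacter, and adding a native Psychrobacter plasmid's replication module can rescue it. Laboratories disagree here, and the plain vector complements a mutant in at least one strain, so I must check ours. Unless we already have a proven vector, I will start with a native-replicon shuttle. I will mate it empty into the mutant, recover intact plasmid and measure retention without selection. Only then will I clone the gene.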